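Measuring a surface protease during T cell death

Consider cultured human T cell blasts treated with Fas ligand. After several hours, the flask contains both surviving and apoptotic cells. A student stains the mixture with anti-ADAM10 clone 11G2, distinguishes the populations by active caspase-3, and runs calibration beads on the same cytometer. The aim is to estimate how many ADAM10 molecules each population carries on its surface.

Beads convert fluorescence into bound antibody, which tracks protein abundance only if the epitope is equally reachable in both populations. Here that assumption is unsafe. Apoptotic T cells can become almost 11G2-negative while cleaving more of the ADAM10 substrate CD43. Externalized phosphatidylserine is thought to hold the antibody's binding site close to the bilayer, although this mechanism is unproven.

The comparison therefore requires a measurement independent of that site. Intact cells are sorted by annexin V binding, and caspase status is confirmed in aliquots. Equal numbers are labeled on ice with membrane-impermeant biotin, quenched and lysed. Proteins captured on streptavidin are then denatured and immunoblotted for mature ADAM10. An unbiotinylated sample reveals nonspecific capture, and probing for a cytosolic protein reveals labeling inside damaged cells.

For both blot and cytometry, calculate R = (apoptotic signal − apoptotic background) / (live signal − live background). If R is far smaller with 11G2, a concealed epitope is likely. If both ratios fall together, the surface has probably lost protein. Used alone, 11G2 establishes only epitope accessibility.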